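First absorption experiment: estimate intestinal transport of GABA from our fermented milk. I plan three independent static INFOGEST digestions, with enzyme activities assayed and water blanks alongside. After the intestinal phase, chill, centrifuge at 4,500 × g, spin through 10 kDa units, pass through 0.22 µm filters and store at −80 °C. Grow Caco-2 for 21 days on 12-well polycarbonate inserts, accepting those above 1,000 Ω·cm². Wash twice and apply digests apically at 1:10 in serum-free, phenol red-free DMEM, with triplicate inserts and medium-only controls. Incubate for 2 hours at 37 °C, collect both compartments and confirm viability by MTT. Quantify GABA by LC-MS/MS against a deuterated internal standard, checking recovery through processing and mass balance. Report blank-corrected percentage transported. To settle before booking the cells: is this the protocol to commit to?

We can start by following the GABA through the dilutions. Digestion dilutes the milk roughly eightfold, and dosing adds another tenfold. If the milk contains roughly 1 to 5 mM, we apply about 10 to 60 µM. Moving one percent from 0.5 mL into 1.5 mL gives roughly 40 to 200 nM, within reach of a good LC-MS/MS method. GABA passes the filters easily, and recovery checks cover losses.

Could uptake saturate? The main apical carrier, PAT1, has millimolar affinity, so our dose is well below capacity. With a flux this small, though, a modest leak could supply most of the basolateral GABA. Does our clean-up leave the digest gentle enough for tight junctions? The 10 kDa membrane removes intact enzymes but passes smaller components, and neither a starting resistance nor MTT would reveal junctions opening during exposure.

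Which preparations are tolerated cannot be calculated, and has been tested only in a small set of experiments. At 1:10, a 10 kDa filtrate can sharply lower resistance with viability unchanged, which would inflate our transport figure. A 3 kDa filtrate generally preserves the barrier at that dilution, for reasons that remain uncertain. Centrifugation alone needs about 1:40, at a cost in signal. Food matters too: fermented dairy may tolerate 1:5 after 3 kDa filtration, while oily digests can fail even at 1:10. Findings are mixed across laboratories, so we need to check our own.

I would make two changes. Use 3 kDa units at 4,000 × g for 60 minutes at 4 °C, which GABA should pass easily. Then pilot milk and water digests at 1:10 for two hours, reading resistance before and after. We commit if the after-to-before ratio and viability both reach 80% of medium-only controls, and otherwise dilute further.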